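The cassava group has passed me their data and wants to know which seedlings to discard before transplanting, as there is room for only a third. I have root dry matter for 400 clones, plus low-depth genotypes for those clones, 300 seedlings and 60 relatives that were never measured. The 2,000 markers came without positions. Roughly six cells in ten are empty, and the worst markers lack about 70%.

A quick cull based on mean-filled genotypes could throw away good seedlings, because with this many holes their resemblance to the best clones gets washed out. I could also talk myself into that shortcut by masking calls and seeing R² near zero. That score concerns single genotypes. My ranking rests on relatedness across thousands of markers, and better imputation tends to pay most in the sparse data where it scores worst.

So I'll stack all 760 plants, omit dry matter, and keep the gappy markers. Means will be starting values only. Taking the best-covered marker first, I'll train 100 random forest regression trees on its observed calls against all other markers, write continuous estimates into its holes, and move on. I'll track sum((new − old)²)/sum(new²) per pass, stopping and stepping back one when it climbs, with ten passes as the cap.

I can't assume a benefit known mainly from cereals carries over to cassava. I'll compare forests with means by how well GBLUP predicts held-out dry matter over the same repeated folds, also within families. The better matrix decides which 100 seedlings stay.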